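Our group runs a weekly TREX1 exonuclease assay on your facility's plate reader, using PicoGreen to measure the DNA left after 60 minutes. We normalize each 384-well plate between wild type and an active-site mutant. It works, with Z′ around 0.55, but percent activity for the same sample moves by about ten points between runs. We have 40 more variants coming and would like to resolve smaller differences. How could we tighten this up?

I'd switch from one endpoint to rates, since a 60-minute reading compresses differences as the DNA runs out.

1. Stop reactions with excess EDTA at 0, 5, 10, 20, 40 and 60 minutes, then add PicoGreen. Fit the first 20 to 30% of digestion, lowering the enzyme if necessary.
2. Use single-use enzyme aliquots, one DNA batch and diluent containing 0.1 mg/mL BSA, since drift in wild type shifts every result.
3. Run quadruplicates in scattered interior wells, with 16 wells per control and a DNA standard curve. Seal during incubation and fix the gain. Use no-enzyme wells as zero and check that your mutant matches them. It may well do, but evidence on whether active-site nuclease mutants are fully dead is mixed.
4. Test each variant on three days from independent dilutions, including two intermediate-activity references on every plate.

Pilot this with those references first to learn what differences you can resolve.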